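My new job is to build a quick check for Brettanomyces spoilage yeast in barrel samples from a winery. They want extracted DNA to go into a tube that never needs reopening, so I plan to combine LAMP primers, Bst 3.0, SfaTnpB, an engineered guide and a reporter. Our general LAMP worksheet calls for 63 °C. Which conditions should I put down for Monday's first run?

The worksheet won't do, because this pair at full strength amplifies but stays unlit across 54–65 °C. Primers and polymerase jointly hamper the nuclease. At the hot end, my bet is that heat adds much of the damage, while near 54 °C it could be either amplicon overload or an unstable guide complex.

The best detection comes at 46–48 °C in a thinner mix, sometimes with nothing visible on a gel. On Monday I'll run 48 °C with 1.2 μl primer mix per 35 μl, judging by fluorescence down a yeast DNA dilution series.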